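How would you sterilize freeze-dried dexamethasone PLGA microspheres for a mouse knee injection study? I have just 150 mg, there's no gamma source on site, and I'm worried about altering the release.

I would send it away for gamma or electron beam irradiation, dry and cold, after testing a small portion. Contract irradiators and some universities accept mailed samples. Irradiation lowers PLGA molecular weight and can bring the erosion phase forward, but you can measure that change and report release for the material you actually inject.

Aliquot first, allowing roughly 25 mg for the pilot, 25 mg as untreated controls and 100 mg for the study and final checks. Use one vial per dosing day, sealed thoroughly dry under nitrogen or argon. Ask for irradiation on dry ice and a record of the delivered dose. The conventional dose is 25 kGy, while 15 kGy does less damage and may be acceptable if bioburden is low. Agree on that with your veterinarian beforehand.

Compare treated and untreated spheres for drug content by HPLC, appearance, passage through your injection needle and release at 37 °C. Triplicates of 2 to 3 mg are usually enough for release. Follow the whole intended dosing period, because an unchanged first day can hide a later shift. If the profile is acceptable, treat the rest identically.

If release changes too much, or shipping is impractical, the best alternative is to remake the batch aseptically. Filter the polymer and drug solution through 0.2 µm PTFE, sterile filter the aqueous phases, and use sterile equipment and vented sterile containers for drying. The dexamethasone must be fully dissolved, or the filter will remove it. If your existing batch was made cleanly, your animal committee may instead accept it with negative cultures, although that does not establish sterility.

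Avoid autoclaving, which deforms and hydrolyses the spheres, and 70% ethanol, which extracts drug. Ethylene oxide brings damaging warmth and humidity, and UV penetrates poorly while degrading dexamethasone.

Whichever route you take, test for endotoxin, since it survives irradiation and inflames joints. Give any blank spheres the same treatment, and resuspend in sterile vehicle just before injecting.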